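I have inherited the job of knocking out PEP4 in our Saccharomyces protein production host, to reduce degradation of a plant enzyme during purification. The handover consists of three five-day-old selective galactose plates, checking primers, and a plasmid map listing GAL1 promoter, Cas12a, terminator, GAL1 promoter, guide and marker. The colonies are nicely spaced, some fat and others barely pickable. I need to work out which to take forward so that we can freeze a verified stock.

My instinct is to grab the fat ones, since edited cells escape further cutting. But GAL1 appears twice on that map. Those copies can recombine, likely leaving a plasmid that passes selection but cannot edit, and its host would race ahead. The cells I want are burdened by Cas12a and repair, so they could lag whether or not PEP4 matters for growth.

I'll take ten little colonies, check that the primers sit outside the donor arms, and sequence clean deletion products. I don't know how strongly size predicts editing with this construct, so four fat ones will go on the gel too.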